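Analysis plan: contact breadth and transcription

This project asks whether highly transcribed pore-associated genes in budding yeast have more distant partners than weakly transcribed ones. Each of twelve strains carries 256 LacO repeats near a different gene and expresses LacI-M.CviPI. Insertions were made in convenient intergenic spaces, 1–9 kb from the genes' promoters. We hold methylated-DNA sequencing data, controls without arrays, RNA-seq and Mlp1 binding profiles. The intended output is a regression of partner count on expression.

Before fitting, we will measure each array's distance to the nearest Mlp1 peak in either direction. Arrays within about 3 kb can undercount distant partners several-fold or more, probably through restricted motion, so placement could create or conceal an expression trend. Strong local methylation will not exempt a strain.

Only arrays about 7–9 kb from their nearest peak will enter the regression. Others will be rebuilt at that spacing, and every count will be reported with its distance. Because this window is provisional, we will check influential loci with a second insertion.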